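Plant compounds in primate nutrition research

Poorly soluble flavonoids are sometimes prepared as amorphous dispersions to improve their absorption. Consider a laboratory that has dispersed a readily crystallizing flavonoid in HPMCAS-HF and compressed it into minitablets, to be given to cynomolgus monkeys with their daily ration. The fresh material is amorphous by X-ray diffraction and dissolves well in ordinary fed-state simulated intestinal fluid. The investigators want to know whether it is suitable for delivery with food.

Measure release across pH 5.0–6.0, the approximate intestinal range reported for these animals after feeding. Ordinary FeSSIF-V2 represents only pH 5.8. Because dissolution of HPMCAS-HF falls steeply with acidity, success in that medium can coexist with almost no advantage over crystals at 5.5. The undissolved polymer still takes up water, allowing its contents to crystallize before release.

The medium is prepared at pH 5.0, 5.5, 5.8 and 6.0, and the flavonoid's crystalline solubility is determined in each. Minitablets supplying at least double that concentration are stirred at 75 rpm for five hours, in triplicate, alongside a crystalline preparation. Supersaturation is calculated as dissolved concentration over crystalline solubility, and the recovered solids are examined by diffraction.

The warning pattern is a ratio no better than about 1 in the two most acidic media, a control indifferent to pH, and new crystalline peaks. It suggests that delivery with food may give smaller and much slower absorption. Experience is limited and may not transfer to flavonoids, so fed and fasted blood levels should settle the matter.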